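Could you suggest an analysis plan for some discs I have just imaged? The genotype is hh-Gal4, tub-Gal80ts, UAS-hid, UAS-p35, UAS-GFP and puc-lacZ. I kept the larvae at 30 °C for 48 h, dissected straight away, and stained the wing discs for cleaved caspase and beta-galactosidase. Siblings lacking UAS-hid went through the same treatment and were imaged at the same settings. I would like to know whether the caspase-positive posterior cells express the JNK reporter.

Measure nuclear beta-galactosidase in the caspase-positive posterior cells directly from the images you have. A lengthy induction is a problem when cells proceed through apoptosis and lose their reporter, and in that case you would use roughly 6 h of induction and 6 h of recovery. Your cells express p35, which blocks the execution of death. They remain undead, can still stain with cleaved caspase antibodies, and retain puc-lacZ. Two days is also ample time for the reporter to accumulate.

1. Draw the posterior compartment from GFP, without looking at the lacZ channel.
2. Classify cells within it as caspase-positive or caspase-negative, and keep anterior cells as a separate group.
3. Subtract background and calculate the mean nuclear reporter intensity for each group in each disc.
4. Compare with the matching regions of the sibling discs, treating each larva as a replicate.

A rise above the sibling level supports JNK activation in those cells. Describe them as undead when you report it. There is no need to repeat the experiment with different timing.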